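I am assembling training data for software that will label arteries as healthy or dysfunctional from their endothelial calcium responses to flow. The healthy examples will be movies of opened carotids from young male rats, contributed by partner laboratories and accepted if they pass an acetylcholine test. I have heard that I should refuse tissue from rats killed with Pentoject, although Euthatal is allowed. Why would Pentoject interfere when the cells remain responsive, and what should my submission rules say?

The mechanism is unsettled, but the effect is clear: Pentoject almost abolishes flow-evoked calcium signals in these arteries while leaving most cells responsive to acetylcholine. Something in the product, perhaps an excipient, may stop flow from releasing the endothelium's own acetylcholine. Adding acetylcholine to the bath would skip that blocked step. Alternatively, pentobarbital itself may be the inhibitor, with the two brands leaving different amounts in the vessel. In that case Euthatal might also fail at another dose, route or timing. CO₂ avoids the problem under either explanation.

For your software, this means that the acetylcholine criterion would admit nearly silent flow recordings as healthy examples. The classifier could learn that ignoring flow is normal and then miss the dysfunction you built it to find.

Require the euthanasia method, brand, dose and route with every movie. Exclude Pentoject recordings from the healthy set regardless of their acetylcholine result, accept those made after CO₂ or Euthatal at 200 mg/kg intraperitoneally, and ask your partners to use approved CO₂ overdose for all new recordings.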